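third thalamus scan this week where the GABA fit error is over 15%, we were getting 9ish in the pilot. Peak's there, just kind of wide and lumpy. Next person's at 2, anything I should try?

My best bet is frequency drift or a poorer shim, and you can tell which before 2. Open the three bad scans beside a good pilot and compare the frequency traces, creatine linewidths and voxel positions.

A steadily sloping trace means drift, usually from gradient heating, which smears the peak and leaves creatine subtraction artefacts on top of GABA. Check whether fMRI or diffusion now runs before you, including in the previous booking. Put MRS straight after the T1, leave the scanner idle for 20 to 30 minutes beforehand if you can, and turn on frequency updating. Without that option, acquire in blocks of two or three minutes and recentre between them.

A flat trace with broad creatine points to the shim or placement. Match the pilot screenshots, keep the voxel from creeping down towards the midbrain, and use a second-order field map shim or FASTMAP. Assuming 3 T, aim for a water linewidth of about 10 Hz or less, and reposition and reshim if it's above 12.

Sudden jumps in the trace mean movement. Pad the head snugly, support the knees, and tell the participant when the important scan is starting.

If all that looks like the pilot, compare the protocols for changes in voxel size, averages, editing settings or coil. Noisier data with identical settings call for a phantom scan and a check of the coil elements, especially after a recent service.

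If you have no time to investigate, run MRS first, check the linewidth before starting, and watch the first minute so you can restart early. Extra averages will only help if the lines are narrow and the problem is noise.

Save the individual transients, and don't discard this week's scans yet. Robust spectral registration and dropping bad ON/OFF pairs may rescue them, although neither fixes a bad shim or the editing efficiency lost through large drift.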